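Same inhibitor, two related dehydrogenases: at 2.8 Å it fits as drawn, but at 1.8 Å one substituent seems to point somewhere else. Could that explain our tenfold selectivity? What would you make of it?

It could, but my first suspicion is that the 2.8 Å map doesn't define that substituent well enough to show a difference. At that resolution, a group often stays wherever it was built, so both enzymes may bind the conformation you see at 1.8 Å. Tenfold is also only about 1.4 kcal/mol, which one contact or a displaced water could supply without any change in pose.

The quickest test is to build both orientations into each structure, refine with identical restraints, and compare the difference density, B factors and contacts. Calculate omit maps too, ideally after refining without the ligand. I would read the outcome this way:

- If both orientations fit at 2.8 Å, you have no evidence of a difference. Use the 1.8 Å pose as your working model, provided it doesn't clash. Truncating the better data to 2.8 Å, with some blurring, shows whether you could expect to distinguish them.
- If each enzyme clearly prefers its own orientation, look for a changed residue, loop or water that explains it. Check that cofactor occupancy, redox state and pH are comparable, since the cofactor often forms part of a dehydrogenase's inhibitor site, and look for nearby crystal contacts.
- If neither fits cleanly at 1.8 Å, try two conformers. If the density suggests a different attachment point or stereochemistry, check that batch by NMR or chiral chromatography, because an isomer will have the expected mass. If the substituent is a quinoline N-oxide oxygen, a clean stock doesn't settle it, since X-rays may move that oxygen to the neighbouring carbon. Locate it in the omit map, refine the N-oxide and 2-quinolone with their own restraints, and compare early and late frames for growth with dose. Deposit the species the density supports and report what you added, but don't use a migrated oxygen's contacts to explain selectivity.

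Compare any independent copies in the asymmetric unit as well. Before interpreting the selectivity, make sure it holds as a Ki ratio, since IC50 values depend on substrate and cofactor concentrations relative to each enzyme's Km.

If the difference survives, assay an analogue lacking the substituent against both enzymes, then swap the suspect residue by mutagenesis. A shrinking selectivity gap would support your explanation, even if you never get better crystals.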